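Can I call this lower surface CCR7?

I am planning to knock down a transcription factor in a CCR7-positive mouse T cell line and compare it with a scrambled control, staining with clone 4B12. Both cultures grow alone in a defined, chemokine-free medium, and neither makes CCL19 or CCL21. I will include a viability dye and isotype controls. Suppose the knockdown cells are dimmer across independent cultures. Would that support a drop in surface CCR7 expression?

Yes, it would, and your ordinary stain is the right way to measure it.

Dim CCR7 becomes misleading when the cells have been sitting in its ligand. In inflamed mouse lymph nodes supplied with extra CCL19, the chemokine occupies the receptor and keeps the antibody off, and a brief acid wash largely removes the difference from controls. That result varies from lab to lab, so people with such samples should check it by staining aliquots with and without the wash.

Your cultures have no source of either CCR7 ligand. The medium supplies none, the cells make none, and there are no other cells in the flask. There is therefore no chemokine to cover the receptor or to drive it inside the cell, and nothing of that kind for acid to remove.

Stain the two cultures as you planned, gate on live single cells, and compare the percentage positive and the median fluorescence across your replicates. Report a consistent decrease as reduced surface CCR7 expression after the knockdown.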